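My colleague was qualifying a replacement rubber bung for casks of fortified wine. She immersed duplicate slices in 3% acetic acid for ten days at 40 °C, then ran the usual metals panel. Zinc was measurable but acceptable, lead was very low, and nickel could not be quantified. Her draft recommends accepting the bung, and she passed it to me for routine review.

The recommendation is premature, because these results cover only acidic, aqueous foods. Nickel that barely appears in acid can leave some rubbers readily in 50% ethanol, and with some elastomers lead release is over a hundred times higher. A wide margin in acid therefore cannot clear a wine bung. She should incubate new slices in 50% ethanol under identical conditions, with matching blanks, then judge every metal by whichever liquid gave more. Both sets of results matter, since acid may well remain the harsher test for zinc.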